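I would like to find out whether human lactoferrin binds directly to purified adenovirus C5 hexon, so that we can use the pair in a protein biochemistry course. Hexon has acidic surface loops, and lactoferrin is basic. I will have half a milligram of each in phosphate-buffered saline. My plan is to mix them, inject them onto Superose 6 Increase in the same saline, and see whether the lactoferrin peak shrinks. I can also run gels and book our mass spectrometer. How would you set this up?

Add a nearly salt-free run, because saline will miss this interaction. The pair binds largely by charge attraction, holding together at 5 mM NaCl and mostly separating at just 10 mM.

Dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2. Avoid phosphate, which at 20 mM contributes over 40 mM ionic strength, and avoid topping up from your saline stocks. Mix with lactoferrin in twofold molar excess, leave for five minutes on ice, check for precipitation, and run in the dialysis buffer. Repeat in saline for comparison, and run each protein alone in both buffers.

Do not score a shrinking peak. At low salt, free lactoferrin sticks to the resin and disappears whether or not the complex survives. Look instead for both proteins in the same fractions on SDS-PAGE. Find the unbound lactoferrin in a high-salt wash, then re-equilibrate.

Confirm by native mass spectrometry in 5.85 mM ammonium acetate, since 20 mM leaves little complex. Use the 5 mM column buffer for your course, and explain that this binding does not establish physiological relevance.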